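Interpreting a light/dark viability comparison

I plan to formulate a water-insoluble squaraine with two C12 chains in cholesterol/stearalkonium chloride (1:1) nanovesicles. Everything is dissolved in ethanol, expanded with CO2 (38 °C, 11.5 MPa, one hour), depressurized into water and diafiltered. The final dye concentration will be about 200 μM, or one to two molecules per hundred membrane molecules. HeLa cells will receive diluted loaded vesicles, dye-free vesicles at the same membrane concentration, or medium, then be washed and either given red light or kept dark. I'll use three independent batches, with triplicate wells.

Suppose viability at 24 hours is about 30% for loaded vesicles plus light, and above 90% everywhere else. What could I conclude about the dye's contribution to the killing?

I start by asking what a light/dark comparison with a vehicle control relies on. It suits soluble photosensitizers in a simple solvent, where the vehicle is identical with or without drug and does nothing under the lamp. Here the dye is built into a cationic membrane, so I need to check that the empty vesicle is a fair stand-in.

A bulky dye with two C12 chains could disturb packing and change vesicle size, charge or surfactant release. But at one or two molecules per hundred, in a cholesterol-rich bilayer whose charge comes from about fifty surfactant molecules per hundred, I would expect a modest change. To explain the result, it would have to turn a harmless carrier into one that kills about 70% of the cells. That toxicity would also appear with loaded vesicles in the dark, and those cells are above 90%. Altered packing might affect how much dye gets delivered, but it cannot account for the dependence on light.

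Next I wonder whether light and surfactant together could be harmful, through warming for example. Illuminated dye-free vesicles at the same membrane concentration test that, and they are harmless too. Excited dye might damage its own vesicle or an endosome and let surfactant contribute, but that would still be killing initiated by the dye absorbing light.

I would conclude that the dye is responsible for the light-dependent killing, with both dye and illumination required under these conditions. Viability falls by at least 60 percentage points relative to the controls, while carrier, light and unilluminated formulation each have little effect. I would describe the loaded vesicles as an effective photosensitizing formulation in HeLa cells at this dose, leaving the particular reactive species as a separate question.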